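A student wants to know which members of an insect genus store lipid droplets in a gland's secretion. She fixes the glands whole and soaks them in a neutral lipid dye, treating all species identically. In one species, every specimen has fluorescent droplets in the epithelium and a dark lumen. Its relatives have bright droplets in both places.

**1. How should she score this species now?**

She should score it unknown. Dye reached the wall but may not have crossed, and all specimens could share that barrier.

**2. Which experiment matters most?**

She should cut glands open and restain, verify that secretion remains, and image near the cut. An opened positive relative checks that droplets survive handling.

**3. What would justify scoring absence?**

The exposed secretion must stay negative with both the original dye and a chemically different one, and differential interference contrast must show no structures like those in its relatives.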